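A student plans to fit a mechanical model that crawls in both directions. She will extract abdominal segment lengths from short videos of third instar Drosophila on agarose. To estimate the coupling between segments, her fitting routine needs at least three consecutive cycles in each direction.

**Why will ordinary filming leave her short?** Larvae reverse for less than 1% of the time, and rarely beyond two waves.

**What supplies the missing cycles?** One filament of dental floss tied around the thorax brings on backward runs, reportedly of 3–10 waves. She can begin with a knot that indents without cutting.

**How should she proceed?** She should confirm on about ten larvae that her stock gives three-wave runs and recovers after untying. She should then fit forward parameters to free larvae and backward parameters to tied ones, identifying those data as induced.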